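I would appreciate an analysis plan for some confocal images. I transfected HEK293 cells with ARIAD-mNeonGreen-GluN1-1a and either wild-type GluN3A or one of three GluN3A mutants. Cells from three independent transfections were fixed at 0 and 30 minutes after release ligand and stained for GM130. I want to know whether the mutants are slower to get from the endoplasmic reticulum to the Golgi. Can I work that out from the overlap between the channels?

Reading raw Golgi brightness alone would confuse stronger expression with better export, but a ratio and your zero-minute baseline will handle that. The overlap approach itself suits your experiment. It fails for cargo such as GluN1/GluN2A, which can reach the surface without detectable Golgi accumulation and needs surface staining at 60 minutes. Your receptors contain GluN3A, and that combination does become enriched in the Golgi at 30 minutes.

Go ahead with the images you have. Draw a mask from the GM130 channel, using the same rule throughout. After subtracting background, divide mean mNeonGreen intensity inside the mask by the mean in the rest of that cell. Compare each mutant's change from 0 to 30 minutes with the wild-type change, using variant and time as factors and accounting for transfection. A smaller increase supports reduced or delayed Golgi arrival.

Results on these subtype patterns are not uniform across labs, so look at your wild-type ratio first. Provided it rises, carry on with the comparison.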